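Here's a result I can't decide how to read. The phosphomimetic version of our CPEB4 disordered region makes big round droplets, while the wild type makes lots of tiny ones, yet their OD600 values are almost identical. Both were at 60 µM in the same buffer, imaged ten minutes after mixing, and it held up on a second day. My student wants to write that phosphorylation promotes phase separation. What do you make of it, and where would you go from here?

I wouldn't write that yet. My reading is that the phosphomimetic makes more fluid droplets that fuse readily, while wild-type droplets stall at a small size. That could happen even if the mutant phase separates less. Matching OD600 values can't settle it, because turbidity depends on both droplet size and number.

I would do these in order:

- Measure the saturation concentration. Spin both samples at about 20,000 g for 15 minutes at the assay temperature and quantify the supernatants. A lower mutant value across three repeats would support promotion, and a higher one would mean the opposite. If pelleting is poor, image a twofold dilution series to find the onset.
- Film both from 2 to 60 minutes. Wild-type droplets that touch without merging suggest arrest, while catching up suggests slower growth.
- Compare FRAP at matched age, bleach size and, where possible, droplet size to test mobility.

Check the final pH and A260/A280 of both preparations too, since this histidine-rich region is sensitive to pH and contaminating nucleic acid can alter droplets.

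For now, your student can write that "the phosphomimetic formed fewer, larger droplets than wild type at similar turbidity." A claim about phosphorylation itself needs kinase-treated protein, particularly as phosphorylation can oppose CPEB4 condensation.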